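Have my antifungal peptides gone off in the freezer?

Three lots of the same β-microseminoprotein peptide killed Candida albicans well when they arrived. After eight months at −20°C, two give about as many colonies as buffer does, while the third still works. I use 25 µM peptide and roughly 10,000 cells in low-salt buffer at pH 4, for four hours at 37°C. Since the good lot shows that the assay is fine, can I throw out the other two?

Best answer: Not until you have tried them with EDTA. Calcium inhibits these peptides, and any already bound travels with them into your buffer. Your working lot cannot tell you whether the others are masked or degraded.

For each suspect lot, premix peptide and EDTA to give 25 µM of each. Run that in replicate beside peptide alone, 25 µM EDTA alone, and buffer, matching volume and pH. Use your good lot plus EDTA as the positive control.

Percent killing is 100 × (1 − treated colonies / control colonies). The denominator for the mixture must be EDTA alone, because the chelator can inhibit fungi too. Keep any lot that meets a pass mark set from fresh peptide of that sequence, noting whether it needs EDTA.

If one still fails, try 50 µM EDTA with its own control. Discard it only after repeated failures in which the positive control kills and EDTA alone does not.

Trace calcium is the inferred cause of storage losses, and recovery may be incomplete. EDTA will not fix degraded material.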